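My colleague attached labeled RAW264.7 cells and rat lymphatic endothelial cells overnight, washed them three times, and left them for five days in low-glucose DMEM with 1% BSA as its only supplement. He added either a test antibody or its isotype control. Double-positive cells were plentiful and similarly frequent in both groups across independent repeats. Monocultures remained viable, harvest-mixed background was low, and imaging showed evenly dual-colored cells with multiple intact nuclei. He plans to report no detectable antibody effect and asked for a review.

Report the result as he proposes, using the ordinary comparison between antibody and isotype wells. For each well, gate on live singlets, divide the double-positive count by the count of all cells bearing the endothelial label, and multiply by 100. Average technical replicates within each repeat, then present the paired difference with its confidence interval.

A negative result in this assay can mislead when the cells remain in serum-rich medium throughout. Fusion is then nearly absent even in controls, leaving an inhibitor almost nothing to reduce. His cells, however, were washed and spent all five days with albumin as their sole supplement. The controls produced abundant hybrids, so there was room to see a decrease, and he has no reason to repeat the work in another medium.

His viability, background and imaging checks also support reading the signal as fusion. The write-up should state the antibody concentration and say that it had no detectable effect under these culture conditions. The confidence interval will show readers how large an effect could have been missed.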